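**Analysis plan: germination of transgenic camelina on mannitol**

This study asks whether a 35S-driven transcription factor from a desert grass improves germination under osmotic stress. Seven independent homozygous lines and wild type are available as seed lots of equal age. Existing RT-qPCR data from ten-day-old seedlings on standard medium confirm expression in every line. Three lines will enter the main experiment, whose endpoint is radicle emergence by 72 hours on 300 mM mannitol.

**Selection.** Lines will be selected by transcript level during germination on mannitol. The seedling data are insufficient because stress can reduce a 35S-driven transcript and conceal a real benefit. Evidence for such loss is limited, so it will be checked directly.

**Sampling.** Every genotype will be sown with and without 300 mM mannitol, and at least three independent pools per condition will be harvested at 48 hours. Because mannitol delays development, stage-matched seedlings will also be compared after 24 hours of mannitol or mock treatment.

**Calculation.** ΔCt is transgene Ct minus the mean Ct of references verified as stable under treatment. The three lines with the lowest ΔCt on mannitol will advance. Retention, 2^−(ΔCt on mannitol − ΔCt on control), will be reported with its confidence interval beside germination.

**Interpretation.** A line that alone loses expression will be replaced as a likely insertion effect. If several lose it, unimproved germination will be reported as inconclusive. An unrelated reporter sharing the promoter and terminator will then be tested to distinguish their contribution from that of the coding sequence.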